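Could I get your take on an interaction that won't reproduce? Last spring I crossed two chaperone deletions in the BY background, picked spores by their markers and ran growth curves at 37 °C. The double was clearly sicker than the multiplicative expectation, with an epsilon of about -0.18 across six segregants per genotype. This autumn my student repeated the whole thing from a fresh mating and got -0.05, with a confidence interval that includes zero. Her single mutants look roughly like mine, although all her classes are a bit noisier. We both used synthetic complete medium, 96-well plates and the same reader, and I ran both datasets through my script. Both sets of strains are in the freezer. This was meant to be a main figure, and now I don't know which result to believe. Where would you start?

I'd start by thawing both sets, checking their genotypes and running them together on the same plates. That tells you whether the difference belongs to the strains or the assay. While they grow, plot each segregant separately and put a confidence interval on the difference between the epsilons, since her noisier estimate may not really conflict with yours.

My first suspicion is that some of her segregants are misclassified or mixed, which would both add noise and shrink the interaction. Two healthy impostors among six doubles could explain much of the gap. Streak for single colonies and PCR both loci in both sets, testing for the intact ORF as well as the cassette. Check mating type too, because a stray diploid heterozygous for both deletions carries both markers and grows well.

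Next comes the assay. Chaperone mutants can be very sensitive to small changes around 37 °C, and a slightly cooler run could rescue the double while barely moving the singles. Compare preculture age, starting density, sealing and layout. For the rerun, use log-phase precultures grown at 25 to 30 °C, one batch of medium, a starting OD near 0.05 and randomized positions, with medium alone in the outer wells. Repeat on three days, and add 38 °C if the strains tolerate it.

If each verified set keeps its own epsilon, look at the background. Her doubles may have acquired suppressors or aneuploidy, or one of your parents may have carried an extra mutation. Petites and the met15 and lys2 alleles segregating in a standard BY cross can also skew groups of six, so score those on glycerol and dropout plates.

Should that leave it unresolved, dissect a fresh cross of verified parents, freeze about twelve segregants per genotype promptly, and test whether a plasmid copy of either gene rescues the double. I'd hold the figure until the interaction appears in two independent crosses.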